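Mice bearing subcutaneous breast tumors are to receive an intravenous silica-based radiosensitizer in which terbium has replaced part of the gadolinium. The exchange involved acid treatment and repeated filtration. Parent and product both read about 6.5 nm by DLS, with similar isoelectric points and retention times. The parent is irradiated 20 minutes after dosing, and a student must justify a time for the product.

Scattering grows as diameter⁶, so losing small particles hardly alters DLS, and surface properties may also match. Yet renal filtration drops steeply here, so an unnoticed 1–2 nm shift may prolong circulation.

Capillary band broadening reveals size through Taylor dispersion: D = r²t/(24σ²), for capillary radius r, mean elution time t and temporal variance σ². Diameter follows as kT/(3πηD), with thermal energy kT and viscosity η.

Radiation is amplified wherever metal remains. Hence, whatever the diameter, remeasure both particles from 20 minutes to seven days, and irradiate when blood and nearby tissue have cleared but tumor content stays high.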